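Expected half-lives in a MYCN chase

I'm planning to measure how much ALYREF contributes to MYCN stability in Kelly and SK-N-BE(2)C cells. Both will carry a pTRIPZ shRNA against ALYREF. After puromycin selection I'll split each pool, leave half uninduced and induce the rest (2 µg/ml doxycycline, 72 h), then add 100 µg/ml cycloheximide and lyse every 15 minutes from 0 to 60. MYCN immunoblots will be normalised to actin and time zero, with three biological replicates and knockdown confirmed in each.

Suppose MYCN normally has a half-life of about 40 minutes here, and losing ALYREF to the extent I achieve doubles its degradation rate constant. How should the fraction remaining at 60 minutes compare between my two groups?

I picture a MYCN molecule in one of these cells. It is made, phosphorylated, ubiquitinated and usually destroyed within an hour or two. After 72 hours of induction, the pool has been replaced many times, so every molecule entering the chase has lived its whole life with reduced ALYREF. Cycloheximide stops replacement within minutes, and ALYREF cannot recover while translation is blocked. Any effect on MYCN mRNA changes the starting amount, which normalising each group to its own time zero removes.

The induced cell has also spent three days in doxycycline, so I wonder whether that alone hastens MYCN's destruction. Doxycycline can impair mitochondrial translation, which could feed into the growth signalling that protects MYCN. But 2 µg/ml is an ordinary induction dose, and imitating this effect would mean halving MYCN's lifetime. I would expect a mild metabolic adjustment to fall well short of that. A non-targeting shRNA pool with and without doxycycline would confirm the attribution, but I see no reason to alter the prediction.

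During the chase itself, could the cell lose the machinery that degrades MYCN? Over many hours it might, but in one hour its proteasomes and ubiquitination capacity should remain largely intact, and actin will barely change. With prompt lysis, MYCN should face a roughly constant chance of destruction each minute until it is sampled, so first-order decay is reasonable.

Doubling the rate constant therefore shortens the half-life from 40 to 20 minutes. By 60 minutes, uninduced cells have passed through 1.5 half-lives and induced cells through three. I expect about 35% of MYCN to remain in the uninduced group and 12.5% after knockdown, a roughly 2.8-fold lower fraction.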